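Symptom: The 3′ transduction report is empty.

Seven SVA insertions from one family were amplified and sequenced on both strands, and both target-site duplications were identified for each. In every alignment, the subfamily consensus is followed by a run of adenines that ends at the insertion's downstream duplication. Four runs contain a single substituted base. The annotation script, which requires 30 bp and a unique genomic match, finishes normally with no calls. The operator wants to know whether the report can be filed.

Diagnosis: An empty report can mislead when insertions contain extra sequence that the script rejects. A real transduction may be only about 9 bp long, often consisting of the parent's target-site duplication, and so fall below the length setting. A longer one may fail the uniqueness test because related insertions in the reference carry it too. Those cases call for comparison with candidate parents' flanks or inspection of the competing hits.

Both require some non-SVA sequence other than poly(A) ahead of the downstream duplication. These alignments show that the tail fills that whole interval in all seven insertions, so the filters had nothing to discard. The four single-base changes do not alter this reading. Isolated substitutions are common in SVA tails and do not count as transduced DNA.

Action: Keep the settings and file the report as showing no 3′ transductions in these seven insertions. Attach the junction alignments as support. No search of parental flanks is needed. Avoid treating so small a set as an estimate of the population rate.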